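Anyone imaging calcium with Fura-2 might assume that dividing the dye's two signals removes the effect of fading. It does so only if both fade at the same rate. Otherwise the ratio creeps up or down, making a cell's recovery seem slower or faster than it is.

In RNA sequencing, counts are scaled by a single factor for each sample, as though all genes grew in step with total reads. Many do not, and the leftover trends can create or conceal correlations between genes. Both corrections depend on an assumed behaviour of the reference that the final number cannot reveal.

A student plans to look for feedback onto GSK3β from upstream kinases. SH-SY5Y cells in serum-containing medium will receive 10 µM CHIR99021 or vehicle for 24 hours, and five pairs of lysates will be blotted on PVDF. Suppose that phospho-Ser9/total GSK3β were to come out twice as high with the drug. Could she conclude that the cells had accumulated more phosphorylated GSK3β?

Her evidence would be a lone quotient whose lower term is exposed to the treatment. Such a number rises just as readily when the bottom falls as when the top climbs. Total GSK3β takes the place of the second dye signal or the total reads, and here it declines. An unchanged phospho band over a halved total would give exactly her result, and she might pursue feedback that does not exist. Unlike an imager, she has no continuous baseline from which to project the drift, so she needs an independent standard.

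She could not draw that conclusion, because CHIR99021 at this dose and duration decreases GSK3β protein as well as inhibiting it, by no established typical amount. She should divide phospho-Ser9 and total GSK3β separately by a total-protein stain, and then by their matched vehicle values. Pairs with unequal GSK3β should stay in, provided that loading is comparable and β-catenin rises. She should present both components beside the ratio, and claim more phosphorylated protein only if the stain-normalised phospho band itself increases.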